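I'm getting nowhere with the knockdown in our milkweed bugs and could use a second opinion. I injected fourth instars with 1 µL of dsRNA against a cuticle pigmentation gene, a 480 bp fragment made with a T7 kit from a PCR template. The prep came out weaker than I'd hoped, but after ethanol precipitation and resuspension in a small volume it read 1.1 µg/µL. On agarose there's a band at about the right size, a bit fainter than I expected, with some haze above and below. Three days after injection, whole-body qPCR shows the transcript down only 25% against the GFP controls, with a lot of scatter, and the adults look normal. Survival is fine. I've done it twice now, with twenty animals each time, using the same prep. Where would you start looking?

I'd start with the prep, because you're probably injecting much less duplex than the reading suggests. A weak reaction, faint band and haze all point that way, and both experiments used the same material. Milkweed bugs usually respond well to a true microgram.

1. The concentration is overstated or the strands are poorly annealed. Ethanol brings down free nucleotides and short transcripts, which all count at A260. Run a nominal 100, 200 and 400 ng beside a mass ladder. Also treat a sample with RNase A in 0.3 M salt, where duplex survives and single strands disappear. If the band is several times too faint, remake it from 0.5 to 1 µg of clean template, transcribing overnight. Treat with DNase, heat to 75°C for five minutes, cool slowly and purify by column or lithium chloride. If it's still weak or hazy, make the strands separately and anneal equal amounts. A template with T7 promoters on both ends can give low yields, probably because the opposing polymerases interfere.

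2. The timing or assay is hiding the knockdown. Pigmentation genes often peak around moults, so small age differences produce large scatter. Sample stage-matched epidermis or wing pads near the adult moult. Keep the qPCR amplicon outside the injected fragment, or carried-over dsRNA can be counted as transcript.

3. The dose is leaking or wearing off before adult pigment forms. Add dye, leave the needle in for a few seconds and exclude animals that leak. Inject about 2 µg of verified duplex in the early fifth instar, or dose in both instars.

Run the gel before using more animals. If it shows plenty of clean duplex, move on to timing and delivery. In the next round, include a positive control with a published visible phenotype in Oncopeltus, such as tyrosine hydroxylase. If that works and yours doesn't, try a second, non-overlapping fragment. If the transcript falls by 80% or more and the adults still look normal, consider a redundant paralogue or a gene that isn't needed for visible colour.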